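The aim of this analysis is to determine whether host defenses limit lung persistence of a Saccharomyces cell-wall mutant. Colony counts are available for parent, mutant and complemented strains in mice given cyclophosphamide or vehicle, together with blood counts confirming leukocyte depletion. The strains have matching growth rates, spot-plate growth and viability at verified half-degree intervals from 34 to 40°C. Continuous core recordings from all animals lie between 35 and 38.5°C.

Drug-induced cooling can mimic immune rescue when a mutant struggles at the nightly mouse peak, near 38°C. Here, growth and viability match across every temperature the animals reached, so the conventional analysis will proceed without warming controls. We will model log10 burden on strain, treatment and their interaction, reporting each group's parent-minus-mutant difference with a 95% confidence interval. A deficit that complementation corrects and cyclophosphamide reduces will be read as supporting immune control, without assigning it to a particular cell type.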